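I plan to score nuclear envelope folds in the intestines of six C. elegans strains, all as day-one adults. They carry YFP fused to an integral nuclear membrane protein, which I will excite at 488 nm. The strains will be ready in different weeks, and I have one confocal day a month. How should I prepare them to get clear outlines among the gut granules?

Best answer: You need a record of structure, with no further use for the living specimen. People often arrange elaborate schedules around fresh material because they expect preservation to wipe out the signal, when the small part being detected can be quite durable. Spiders stored for years in 95% ethanol can still provide sequenceable RNA, probably because dehydration protects it.

Your candidate for durability is the anchored YFP. Insisting on live worms would cost scheduling effort and leave folds obscured by granules.

Brief fixation in 95°C water nearly removes gut autofluorescence at 488 and 561 nm, for reasons unknown, and generally preserves nuclear membrane reporters. Reporters in the nuclear interior do poorly, and the lumen becomes rounder.

Rinse adults in S medium and leave minimal liquid. Skip levamisole, which can elongate nuclei during fixation. Add about 1 ml of preheated water, cool promptly and return them to S medium, using the shortest exposure that clears granules, from seconds to a minute. Fixed worms keep for months at 4°C with sodium azide. Before banking every strain, compare folds and brightness with live siblings at identical settings, including untagged controls.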